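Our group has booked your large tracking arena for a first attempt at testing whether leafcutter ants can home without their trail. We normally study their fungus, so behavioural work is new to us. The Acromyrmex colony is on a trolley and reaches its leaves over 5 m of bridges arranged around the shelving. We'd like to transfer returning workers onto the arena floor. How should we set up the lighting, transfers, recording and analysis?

I'd release laden workers singly onto clean paper, keeping the room cues they know. First map the bridges, because an ant may follow the direction of her current bridge, or repeat its turns, instead of heading straight home.

1. Keep the trolley, bridges and lights fixed for a week, ideally beside the arena, since changing rooms disrupts their directional cues. Use diffuse, flicker-free lighting plus one distant lamp visible from both places, at about 25°C.

2. Collect at one fixed point. Let each ant walk onto a card, cover her with a dark pot, and release her centrally within a minute. Note any dropped leaves.

3. Film from overhead at 25 frames per second for five minutes, with a scale in view. Coat the walls with Fluon and change the paper between ants.

4. Pilot with five ants, then test 20 to 30, holding tested ones aside. Put ten others back on the bridge to check that handling doesn't stop them homing.

5. Take bearings at 20 and 50 cm and apply a Rayleigh test. Compare the mean and its confidence interval with the capture-to-nest, bridge and actual nest directions. Inspect whole tracks up to first wall contact. Leafcutters may or may not retrace bends, so before calling the first sharp turn search, check whether headings after it cluster along the next bridge's bearing, even if the turn comes early.

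If bearings cluster, move the lamp to the opposite side during tests to see whether they follow it. If they scatter, retrain on one straight bridge before concluding that they need the trail.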